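Virologists use drugs that neutralise a cell's acidic compartments to learn whether a virus needs that acidity. Such a drug can leave the final yield normal when present throughout, yet cut it sharply when first added during rapid replication. The cells may compensate over time, or the sudden change may itself do harm.

Pharmacologists block an enzyme in zebrafish larvae to see which genes depend on it. Over several days its activity can return despite daily fresh drug, possibly because the larvae make more enzyme. Genes that fell at first can end up raised.

In both cases, maintaining a treatment fails to maintain its first effect.

Exercise.

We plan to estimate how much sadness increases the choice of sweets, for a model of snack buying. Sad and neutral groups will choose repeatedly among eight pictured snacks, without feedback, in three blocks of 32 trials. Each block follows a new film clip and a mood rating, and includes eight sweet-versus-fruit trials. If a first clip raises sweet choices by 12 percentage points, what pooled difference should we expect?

Solution. The estimate averages a first exposure with two repeats, and responses to a familiar challenge are often weaker. The later clips correspond to the replenished drug, and snack choices to viral yield or gene activity. The pooled difference will therefore probably fall short of 12, and the model will understate what fresh sadness does.

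The size of the shortfall has to come from knowledge of mood tasks. For unknown reasons, repeated clips can keep moving ratings while their influence on choices drops steeply. If each block retains a rough planning figure of 45% of the preceding effect, the differences are 12, 5.4 and 2.4 points, averaging about 6.6. Expect perhaps six to eight points overall. Put all 24 sweet-versus-fruit trials in the first block, with eight fillers, and take the model's estimate from there.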